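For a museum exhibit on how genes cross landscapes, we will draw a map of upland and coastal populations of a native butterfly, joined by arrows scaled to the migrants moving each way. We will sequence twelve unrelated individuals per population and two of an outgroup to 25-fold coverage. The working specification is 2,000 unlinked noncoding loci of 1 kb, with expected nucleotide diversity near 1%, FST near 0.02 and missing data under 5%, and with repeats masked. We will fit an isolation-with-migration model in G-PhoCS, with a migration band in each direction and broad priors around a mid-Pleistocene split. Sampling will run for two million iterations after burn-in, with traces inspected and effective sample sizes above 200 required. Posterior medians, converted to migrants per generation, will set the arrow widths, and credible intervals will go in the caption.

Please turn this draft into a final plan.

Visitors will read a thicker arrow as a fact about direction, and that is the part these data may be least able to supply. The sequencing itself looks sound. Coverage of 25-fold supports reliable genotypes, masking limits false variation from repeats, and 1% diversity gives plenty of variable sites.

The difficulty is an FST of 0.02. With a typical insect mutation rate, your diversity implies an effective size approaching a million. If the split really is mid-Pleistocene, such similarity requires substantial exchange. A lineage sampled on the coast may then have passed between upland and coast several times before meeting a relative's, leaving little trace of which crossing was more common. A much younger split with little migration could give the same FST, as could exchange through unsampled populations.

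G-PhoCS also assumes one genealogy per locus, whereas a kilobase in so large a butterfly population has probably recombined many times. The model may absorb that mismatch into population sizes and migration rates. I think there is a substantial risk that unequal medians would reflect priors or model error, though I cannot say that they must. Would the planned diagnostics look any different if several histories fitted about equally well? They might not. A chain could settle on mostly coastward movement, with smooth traces and narrow intervals, while another settled on the reverse. Effective sample sizes describe only the region that a chain has visited. With an old split, your FST suggests several migrants per generation or more, so competing explanations are a real possibility.

Keep the sampling and model, but plan the map around one unscaled band. Caption it to say that the populations are very similar, consistent with high gene flow whose amount and direction remain unresolved. Two checks should decide whether arrows can replace it. First, run at least three chains with different seeds, converting each to migrants per generation separately and never pooling runs that disagree. Second, fit matching simulations in replicate, including recombination and covering equal flow, one-way flow and recent isolation. Draw scaled arrows only if the real chains agree and the simulated histories are reliably recovered.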